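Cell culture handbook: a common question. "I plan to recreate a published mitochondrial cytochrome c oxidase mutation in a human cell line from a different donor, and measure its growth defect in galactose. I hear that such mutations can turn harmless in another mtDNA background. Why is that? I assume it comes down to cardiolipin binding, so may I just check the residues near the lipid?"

The effect is real. In flies, CoI T300I kills at 29 °C when CoIII 109 is leucine, while proline, which makes no detectable difference alone, gives healthy mutants. The reason is less secure than the result. Preserved cardiolipin binding is a plausible account, but a change in folding or assembly would also fit. Your human allele might have a quite different partner, or none.

1. Compare the full mtDNA coding regions of your cells and the published mutant. Looking only near the lipid would stake the project on an unproven explanation, and checking only the target would miss a partner altogether.

2. If they differ, try the original parental cells or the closest mitochondrial match. Matching avoids having to guess which difference matters.

3. Verify the mutation and its load, and keep unedited cells of the same line as controls, so that nuclear differences do not confuse the comparison.

4. Without a confirmed match, run a small galactose assay, preferably beside the published mutant, since the sequence alone cannot promise a defect. Expand your clones for the main experiment once they show the expected poor growth.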